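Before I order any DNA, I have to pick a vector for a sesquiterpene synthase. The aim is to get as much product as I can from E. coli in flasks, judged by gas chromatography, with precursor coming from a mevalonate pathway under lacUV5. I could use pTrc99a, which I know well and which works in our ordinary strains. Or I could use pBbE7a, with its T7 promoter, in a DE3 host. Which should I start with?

I'll start with pBbE7a. What decides it is that I want titre and my pathway is driven by lacUV5. In that setting, the T7 package gives around three times as much with the epi-isozizaene and pentalenene synthases from Streptomyces. Choosing the familiar vector could mean giving up two-thirds of my product, and codon optimisation wouldn't protect me.

Trc probably just doesn't make enough synthase to keep pace with the farnesyl diphosphate, though T7 can also lift the early pathway enzymes, which might be the real help. Either way, it is the full package that is known to work, so I shouldn't paste a T7 promoter into some other vector and count on the same result.

First, the gene goes under T7 in pBbE7a itself, which is high-copy ColE1. Second, that goes into DH1(DE3) for the polymerase, alongside the lacUV5 pathway on a medium-copy p15A plasmid. Third, I make the pTrc99a version too, keeping host and pathway plasmid the same. I need it because the benefit isn't universal. The α-isocomene synthase from chamomile hardly gains, and I can't predict my enzyme's behaviour from its source organism.

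Fourth, I grow the pair at 37°C in EZ rich medium with 10 g/L glucose. When OD600 is about 0.6, they get 0.5 mM IPTG, followed by 72 hours at 30°C under 20% decane. Fifth, I measure both overlays in one GC session.

Would anything change my starting choice? If I only wanted to identify the product, trc would be a sensible pick, as it suffices for all three of those enzymes. It would also be reasonable if the FPP-responsive gadE promoter drove my pathway, where the synthase plasmid counts for less, though for pentalenene lacUV5/T7 still comes out on top.

Neither applies, so I'll order both constructs and stay with T7 if it beats the control.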